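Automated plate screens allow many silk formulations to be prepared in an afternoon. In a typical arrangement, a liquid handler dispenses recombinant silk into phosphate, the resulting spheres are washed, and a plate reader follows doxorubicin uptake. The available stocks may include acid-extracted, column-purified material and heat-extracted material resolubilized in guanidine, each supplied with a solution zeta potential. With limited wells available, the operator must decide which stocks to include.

The supplied values come from dissolved molecules, while uptake arises after those molecules pack into particles. Packing can invert the order, so a weakly negative acid stock may produce spheres about twice as negative that capture considerably more doxorubicin. Because this is not established across silks, include both routes. Measure each route's sphere zeta potential, and rank wells by overnight loading: (starting concentration − supernatant concentration) × volume / sphere mass. Enter any stock that has been precipitated and redissolved in guanidine thiocyanate as a separate candidate. That treatment aligns size and surface appearance, but its effect on charge and loading is undetermined.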